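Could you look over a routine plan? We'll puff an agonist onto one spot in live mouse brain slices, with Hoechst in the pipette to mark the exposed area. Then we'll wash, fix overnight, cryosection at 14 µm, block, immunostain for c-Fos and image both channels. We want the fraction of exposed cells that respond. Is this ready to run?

You are defining exposure with a marker that isn't permanently attached, and reading it several baths later. Such markers can wander and make outsiders look like participants. When enzymes are selected inside membrane vesicles, inactive genes get copied beside active ones, probably because an enzyme's product seeps between vesicles.

If your dye reaches unexposed nuclei, the spot will grow and your responding fraction will fall. In tumor slices, Hoechst can stay put through fixation and cutting, yet spread to all nuclei once sections are wetted. I suspect brain could behave similarly, which imaging a spare section before and after wetting should settle.

Add one step before blocking. Air-dry the sections in the dark and photograph them without liquid or coverslip. After staining, align the c-Fos image to that photograph by tissue landmarks, and count within the boundary recorded dry.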